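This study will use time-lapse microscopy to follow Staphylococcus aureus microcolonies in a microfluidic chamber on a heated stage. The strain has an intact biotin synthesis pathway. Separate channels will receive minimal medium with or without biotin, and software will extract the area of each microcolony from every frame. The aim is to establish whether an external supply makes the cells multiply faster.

**Primary comparison.** We will compare 0 and 4 nM biotin at 30°C, with the same pair also imaged at 37°C and at a temperature above the optimum. Imaging only at the customary 37°C could miss a real benefit, because synthesis may keep pace with demand there and still restrict growth in cooler cells.

**Preparation.** Medium will be depleted with streptavidin before supplementation, and cells will be washed before loading. A synthesis mutant should sustain growth only in supplemented channels. Recording will last long enough for the slower treatment to double several times.

**Estimation.** We will regress ln(area) on time while microcolonies grow exponentially in a single layer. Doubling time will be ln2 divided by the slope. Independent experiments will serve as replicates.

**Interpretation.** The biotin effect will be estimated separately at each temperature and never pooled. A null result at 37°C will apply only to that temperature and medium. Because laboratories disagree about the advantage in cooler cultures, we will check that it recurs across independent runs in our chamber before claiming it.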